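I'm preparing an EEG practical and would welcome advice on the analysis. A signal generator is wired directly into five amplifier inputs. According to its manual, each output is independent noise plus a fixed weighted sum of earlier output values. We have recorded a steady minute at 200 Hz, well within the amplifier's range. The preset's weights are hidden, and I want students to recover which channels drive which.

Ordinary partial directed coherence (PDC) will do the job.

With a living brain I would be more cautious. There, a little nonlinear wiring can yield a thicket of spurious PDC connections, even among uninvolved channels, and phase shuffling offers no protection. That calls for comparison with partial mutual information on mixed embedding, which has its own trouble with band-limited interactions. But weighted sums plus noise define a linear stochastic process, and your amplifier isn't clipping, so the comparison is unnecessary.

Have the students fit autoregressive models to all five channels jointly and pick the order with the lowest Bayesian information criterion. They should Fourier-transform the lag coefficients and subtract the result from the identity matrix to obtain A(f). Dividing |A_ij(f)|² by the sum of squared magnitudes in column j gives the influence of j on i. Each connection is then tested against 100 or more phase-randomised copies of the data.

Reported accuracy differs among laboratories, so finish by having them generate signals with weights of their own and count the missed and false connections.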